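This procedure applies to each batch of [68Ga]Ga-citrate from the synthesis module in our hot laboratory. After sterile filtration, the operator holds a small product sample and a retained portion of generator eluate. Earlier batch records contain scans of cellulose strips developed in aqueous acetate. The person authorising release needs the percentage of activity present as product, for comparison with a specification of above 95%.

1. Use iTLC-SG in place of cellulose. On paper in aqueous acetate, free gallium can appear at both Rf 0.2 and 0.95. The faster portion is counted as product wherever the windows are set, so failing batches can pass.
2. Dissolve 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water, giving about 0.1 M of each.
3. Run eluate and product separately, because findings differ among laboratories and our materials need checking. Require a lone eluate peak near Rf 0.1, with nothing at the product position near 0.9. If this fails, try methanol/acetic acid (9:1) on iTLC-SG and repeat the controls.
4. Develop a few microlitres of sample over 8–10 cm, matching the controls so that positions are comparable.
5. Split the scan around Rf 0.5, where it reaches baseline. After background and decay correction, purity (%) = 100 × product counts / total counts.
6. Run another iTLC-SG strip in acid-citrate-dextrose solution A, which moves both free gallium and product. Record the origin percentage as colloid. Do not subtract it, since step 5 should already exclude it.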